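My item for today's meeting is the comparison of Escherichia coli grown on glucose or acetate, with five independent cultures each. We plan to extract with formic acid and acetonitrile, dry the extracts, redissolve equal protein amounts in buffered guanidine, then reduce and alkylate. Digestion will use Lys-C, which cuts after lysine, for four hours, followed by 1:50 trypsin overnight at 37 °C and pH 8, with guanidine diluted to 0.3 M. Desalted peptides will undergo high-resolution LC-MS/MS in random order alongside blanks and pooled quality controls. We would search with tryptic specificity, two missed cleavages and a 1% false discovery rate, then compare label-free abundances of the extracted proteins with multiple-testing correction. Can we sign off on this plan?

Approval depends on whether any step could create a false difference between glucose and acetate cultures, or lose enough peptides to hide a real one.

Formic acid and acetonitrile recover only part of the proteome, tending to favour smaller, soluble proteins. That would undermine a claim about total cellular composition, but the comparison is explicitly of extracted proteins, prepared alike and loaded equally. Concentrated formic acid can also formylate serine, threonine and lysine. This may cost some signal, but both groups receive the same exposure and the acid is removed before the warm incubations, so a systematic difference is unlikely.

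Digestion deserves a closer look. E. coli is known to make ecotin, a trypsin inhibitor that tolerates acid and heat and could plausibly survive this extraction. If its level varied with carbon source, digestion efficiency might vary too. Here, however, the proteins are denatured in guanidine, reduced and alkylated, which removes ecotin's stabilising disulfide, and then cut with Lys-C for four hours before trypsin arrives. Meaningful inhibition is improbable after that treatment. Guanidine itself inhibits trypsin at high concentration, but 0.3 M is tolerated, and drying followed by buffering deals with the acid.

Growth on acetate could alter lysine acetylation, which blocks cleavage by both enzymes and would be specific to one condition. Occupancy at most bacterial sites is very low, though, so protein abundances built from several peptides should barely move. Two missed cleavages are adequate for the remaining incomplete digestion.

Slower growth on acetate will lower the ribosomal share of protein and raise the shares of other components. That is part of the biological response being measured, and relative abundances describe it properly. Instrument drift and carryover are covered by randomisation, pooled controls and blanks. Five independent cultures per group, with multiple-testing correction, should readily resolve the large changes expected in the glyoxylate shunt, acetate activation and gluconeogenesis.

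No candidate problem remains serious once set against the protocol, and confidence in the design is high. The plan can be signed off as written.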